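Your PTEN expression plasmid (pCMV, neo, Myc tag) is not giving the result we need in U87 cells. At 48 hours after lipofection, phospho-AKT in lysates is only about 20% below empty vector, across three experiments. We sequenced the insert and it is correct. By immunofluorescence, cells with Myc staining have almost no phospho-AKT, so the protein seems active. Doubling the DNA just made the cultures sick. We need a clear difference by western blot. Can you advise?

The likeliest problem is low transfection efficiency. Your staining shows that PTEN works, but the lysate includes every untransfected cell, so transfecting 20% of them can only lower phospho-AKT by about 20%. Count Myc-positive cells against DAPI in your existing images to confirm this, then enrich for them.

1. I would return to the original DNA dose, include a GFP plasmid as one fifth of the total, and sort green cells at 24 hours. Replate and lyse at 48 hours, treating empty vector identically. About 100,000 to 200,000 cells should give you a lane.
2. Without a sorter, cotransfect a puromycin resistance plasmid. Select from 24 hours for two days, typically at 1 to 2 µg/mL after a kill curve, and allow overnight recovery. Or use your neo marker: add G418 from 24 to 48 hours, wash off dead cells and lyse, treating a neo empty vector identically. One day at 0.6 mg/mL can enrich electroporated RBL-2H3 cells but may not work in lipofected U87, so first titrate the dose and check that most survivors are Myc-positive.
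3. If yields are poor, try nucleofection or viral delivery. Doxycycline-inducible lentivirus is best if you need this repeatedly.

I would avoid G418 stable lines, because PTEN suppresses U87 growth and prolonged selection favors cells that lose expression.

For a quick result without enrichment, cotransfect a little HA-AKT, immunoprecipitate HA and blot for phospho-AKT, which reports only on transfected cells. Whichever route you take, normalize to total AKT and include phosphatase-dead PTEN C124S if available.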